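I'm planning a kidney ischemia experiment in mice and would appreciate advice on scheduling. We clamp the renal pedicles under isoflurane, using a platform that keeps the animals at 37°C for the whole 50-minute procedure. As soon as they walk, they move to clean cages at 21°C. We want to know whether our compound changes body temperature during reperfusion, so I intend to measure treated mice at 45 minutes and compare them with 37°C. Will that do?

That comparison could blame your compound for cooling caused by anesthesia. Isoflurane leaves the body quickly, but heat conservation and production recover more slowly. In a room like yours, even vehicle-treated rats can reach about 34.5°C at 45 minutes. Mice also cool readily, though you must establish their depth and timing yourself. Include vehicle controls, and record both groups with implanted sensors every five minutes from waking. Give each cage a 37°C mat under half its floor for roughly six hours, then compare individual minima and time below 36°C.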